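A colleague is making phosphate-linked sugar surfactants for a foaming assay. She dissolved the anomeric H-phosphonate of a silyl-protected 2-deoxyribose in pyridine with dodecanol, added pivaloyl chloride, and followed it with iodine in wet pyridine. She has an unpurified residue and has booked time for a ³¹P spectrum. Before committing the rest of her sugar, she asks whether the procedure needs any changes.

Change the solvent. Activated phosphorus groups leave readily from a reactive sugar's anomeric carbon, so pyridine may convert much of her material into an N-glycosyl pyridinium salt. She should use hindered 2,6-lutidine for both the coupling and the iodine solution. Couple with 4–5 equivalents of dodecanol and 4.5 of pivaloyl chloride for about a day, following ³¹P NMR. Then oxidise for an hour at 0 °C with 1.5 equivalents of iodine in 50:1 lutidine/water. She can budget for roughly 40% yield, but this is extrapolated from another sugar, so she should try a small portion first.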